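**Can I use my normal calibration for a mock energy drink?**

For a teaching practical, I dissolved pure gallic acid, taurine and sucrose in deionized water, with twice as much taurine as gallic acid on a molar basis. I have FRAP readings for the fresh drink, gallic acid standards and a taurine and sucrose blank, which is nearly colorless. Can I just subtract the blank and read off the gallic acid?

**Best answer:** Subtracting a blank is the normal approach, and its weakness is that it misses interactions between ingredients. In FRAP, a small thiol such as cysteine can look nearly inactive alone yet roughly double a phenol's signal at your ratio. You would then mask it with mercury(II), or use CUPRAC for a total.

Taurine contains sulfur, but it is not a thiol, and neither is anything else in your recipe. Go ahead and subtract the blank, read the concentration within the curve's linear range and multiply by your dilution factor.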